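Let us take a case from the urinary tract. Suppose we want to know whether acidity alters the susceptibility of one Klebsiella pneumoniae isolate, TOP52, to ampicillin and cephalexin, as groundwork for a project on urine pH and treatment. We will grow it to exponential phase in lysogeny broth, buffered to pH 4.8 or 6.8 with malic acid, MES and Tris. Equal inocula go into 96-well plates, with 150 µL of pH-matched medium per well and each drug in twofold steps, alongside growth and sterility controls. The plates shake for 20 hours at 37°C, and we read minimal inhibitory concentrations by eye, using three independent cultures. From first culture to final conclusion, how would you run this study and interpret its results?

We grow three separate colonies at each pH and dilute them to about 5 × 10⁵ cells per mL, confirming the inocula by plating. We prepare the drugs fresh and extend ampicillin into the thousands of µg/mL, since K. pneumoniae normally carries a chromosomal penicillinase. After 20 hours, we check that the sterility wells are clear, the growth controls are turbid and the pH has held. We then record the lowest concentration with no visible growth and compare the median values for each drug.

Could the rich broth itself create a difference? Both arms contain the same nutrients and buffers, so richness alone cannot separate them. For a shift to be peculiar to broth, acidity would have to act through something the broth supplies. Yet the main routes by which pH affects these drugs, including their charge, their passage through porins and the activity of periplasmic enzymes, also operate in urine. The medium may alter the absolute values and the size of a shift, but broth is a sound place to ask whether this isolate responds to pH.

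We therefore run the study as designed, treating a single twofold step as ordinary assay variation. A shift of fourfold or more, consistent across the three cultures, means that acidity alters susceptibility to that drug. A higher MIC at pH 4.8 means that acid makes TOP52 less susceptible, and a lower MIC means that it makes it more susceptible.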